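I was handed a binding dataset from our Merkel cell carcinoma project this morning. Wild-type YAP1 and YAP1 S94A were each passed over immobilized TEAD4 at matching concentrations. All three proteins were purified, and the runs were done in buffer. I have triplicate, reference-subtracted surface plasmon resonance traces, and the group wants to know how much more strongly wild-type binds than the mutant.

Can I compare these two directly? I would hesitate if I were measuring T antigen in virus-positive cells. There, S94A can raise expression while wild-type lowers it, so a mutant baseline inflates repression and each needs comparing with induced GFP.

These runs contain only purified proteins. There is no gene expression for the mutant to alter, and the difference in binding is exactly what was requested. I will fit the curves as usual and report Kd(mutant)/Kd(wild-type), giving a lower bound if the mutant binds too weakly to fit.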